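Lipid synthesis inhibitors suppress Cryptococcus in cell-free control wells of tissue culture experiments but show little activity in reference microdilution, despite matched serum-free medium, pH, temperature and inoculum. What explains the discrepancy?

The likeliest explanation is carbon dioxide. Tissue culture plates usually sit in 5% CO2, whereas reference microdilution runs in ambient air, at about 0.04%. Host levels of CO2 stress Cryptococcus independently of pH and increase its susceptibility to fluconazole and the sphingolipid synthesis inhibitor myriocin. An inhibitor of unsaturated fatty acid synthesis can even look inactive in air yet stop growth in CO2. Membrane remodeling is the likely but unproven cause, so measure the shift for each compound.

I would check the possibilities in this order:

1. Test the atmosphere by splitting identical plates between air and 5% CO2 at the same temperature. Use RPMI with 165 mM MOPS, verify pH 7.0 after equilibration, and read at 48 and 72 hours. Include fluconazole and a CO2-tolerant strain such as H99. A reproducible MIC drop of fourfold or more supports the explanation. Normalize to drug-free growth in each atmosphere, because some isolates grow poorly in CO2 alone.
2. Consider drug availability if the atmosphere makes no difference. Lipophilic inhibitors can adsorb to plastic or precipitate in intermediate dilutions. Use one stock and dilution scheme, with DMSO at 1% or less, in both plate types, and measure dissolved drug by LC-MS if they disagree.
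3. Compare the endpoints. Slowed growth can look like strong suppression at 24 hours yet score as inactive at 72 hours, especially if complete inhibition is required. Read both formats by OD at the same times, and plate for CFU.

Avoid airtight seals during the comparison, since they exclude incubator CO2 and trap respiratory CO2. If the tissue culture medium also contains bicarbonate, test that separately at matched pH.

If CO2 is responsible, both results are valid, so don't drop a compound on its air MIC alone. The CO2 value may better reflect infection, although that needs testing in vivo. Report both MICs with their conditions, and try rescue in CO2 with the pathway's product, such as oleate for a desaturase inhibitor, to check that the activity involves that pathway.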